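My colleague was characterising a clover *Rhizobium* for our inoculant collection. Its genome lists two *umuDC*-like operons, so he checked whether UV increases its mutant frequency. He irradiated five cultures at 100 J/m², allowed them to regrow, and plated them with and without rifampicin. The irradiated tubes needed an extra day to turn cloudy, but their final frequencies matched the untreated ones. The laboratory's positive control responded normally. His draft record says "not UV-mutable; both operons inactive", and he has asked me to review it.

The extra day of regrowth is the telling detail. It suggests that the only dose used killed most of the population, and nobody counted survivors. Mutants must live to be counted, so a culture rebuilt from a few cells can look unresponsive even when the strain mutates readily at lower exposures.

Two possible Pol V operons do not guarantee UV tolerance. The five replicates all share the same bias, and the control may withstand a dose that this strain cannot. I recommend repeating the work as follows, with the low doses as the essential change.

1. Grow independent cultures to mid-exponential phase and distribute each across 0, 2, 5, 10, 20 and 100 J/m² of UV-C. Hold medium, cell density and liquid depth constant so that shielding does not vary.
2. Treat control strains with and without Pol V identically.
3. Dilute and plate each suspension at once. Survival is its viable count divided by the unirradiated count. Irradiating cells on agar is not a reliable substitute.
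4. Regrow the remainder in darkness, overnight or as long as this slower species needs. Count resistant and total viable cells, and divide the first by the second.
5. Calculate induction at each dose as the median irradiated frequency over the median unirradiated frequency. Use a rank-based test, corrected for multiple comparisons.
6. Add smaller doses if 2 J/m² gives the strongest induction or remains highly lethal. If no dose kills anything, inspect the lamp and shielding.
7. Report dose, survival and induction together.

This range draws on a narrow base of pseudomonad work, so the survival counts must show whether it suits *Rhizobium*.

Meanwhile, the record should say "inconclusive; lower doses not tested". It can become "not detected" if gentle exposures with good survival also give nothing. The claim about the operons should go. Even if induction appears, assigning it to them would need genetic evidence such as deletion and complementation.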